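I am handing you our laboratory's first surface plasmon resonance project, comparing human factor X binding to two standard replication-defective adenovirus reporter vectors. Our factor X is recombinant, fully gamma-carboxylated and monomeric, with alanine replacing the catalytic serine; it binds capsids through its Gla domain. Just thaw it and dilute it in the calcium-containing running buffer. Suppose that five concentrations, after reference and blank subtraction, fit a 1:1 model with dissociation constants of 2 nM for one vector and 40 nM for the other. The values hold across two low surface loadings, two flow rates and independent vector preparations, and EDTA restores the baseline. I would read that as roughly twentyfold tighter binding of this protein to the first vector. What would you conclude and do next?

Before accepting the twentyfold figure, I would ask how two vectors with equal affinity could give you those curves, taking the vectors as immobilized and factor X as the flowing partner.

A capsid carries hundreds of potential sites, so avidity and rebinding come to mind first. Your factor X is monomeric and binds through a single Gla domain, which leaves it no obvious way to bridge sites. Rebinding or limited transport should make the fits shift with loading or flow, and they do not. Lower loading does not dilute the sites within one particle, but local rebinding would tend to slow association and dissociation together, leaving their ratio largely intact.

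Could one surface just hold more accessible capsid? That would change the maximum response, which is fitted separately from the dissociation constant. A damaged or contaminated batch is also a poor explanation when independent preparations agree. Bulk refractive effects and sticking to the chip are addressed by your subtractions, while the return to baseline in EDTA fits the calcium dependence expected of Gla binding and argues against accumulating protein or losing capsids.

That leaves the analyte. Factor X preparations can contain traces of activated enzyme, and proteolysis could change the protein or the surface during a run. Replacing the catalytic serine closes that route, so an inhibitor would add nothing. Full carboxylation removes the concern about a mixture of strongly and weakly binding Gla forms. An error in active concentration would scale both constants together and preserve the ratio. From the known architecture of factor X, the substitution lies far from the Gla domain, and in any case your claim concerns this protein, without extending to infection or behaviour in blood.

None of these alternatives survives well enough to justify another control. I would conclude, with good confidence, that this factor X binds the first vector roughly twentyfold more tightly under your buffer conditions. I will thaw it, dilute it and run the comparison as you describe, and if the results are as you suppose, write them up with that conclusion.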